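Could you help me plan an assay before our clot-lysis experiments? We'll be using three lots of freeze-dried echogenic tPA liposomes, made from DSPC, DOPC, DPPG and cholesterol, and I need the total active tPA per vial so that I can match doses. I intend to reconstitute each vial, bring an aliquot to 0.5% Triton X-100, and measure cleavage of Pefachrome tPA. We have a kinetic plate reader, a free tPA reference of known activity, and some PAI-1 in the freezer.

Go ahead with an ordinary standard-curve assay, using the same detergent concentration in samples and standards.

Small substrates can mislead with these liposomes when the activity of intact particles is taken to mean external enzyme, since tPA shielded from proteins can still cleave them. Findings on intact particles vary by lab, so people measuring shielding have to check their own material. You will lyse every sample and ask only for a total, so the enzyme's original location never enters your calculation. The PAI-1 can stay in the freezer.

1. Reconstitute several vials from each lot in a recorded volume. Mix gently just before sampling so that each aliquot represents the whole vial.
2. Bring each aliquot to 0.5% Triton X-100 and leave it for five minutes at room temperature. Treat the reference tPA and a buffer blank in the same way.
3. Dilute everything 40-fold in 20 mM HEPES, 130 mM NaCl, pH 7.4, containing 1 mg/mL BSA to limit losses on plastic.
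4. Make serial dilutions of the samples and reference, using the diluted blank as diluent. This keeps Triton equal in all wells, so its effect on the rate is built into the curve.
5. Combine 100 µL of each dilution with 100 µL of 2 mM Pefachrome tPA in replicate wells, and follow absorbance at 405 nm.
6. Fit the initial slopes, subtract the blank, and plot the reference slopes against their known activities.
7. Read off the samples that fall within the linear range. Multiply each activity concentration by its overall dilution factor and the reconstitution volume to obtain activity per vial.

Average the vials within each lot, and use those means to choose volumes that deliver equal total tPA activity.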